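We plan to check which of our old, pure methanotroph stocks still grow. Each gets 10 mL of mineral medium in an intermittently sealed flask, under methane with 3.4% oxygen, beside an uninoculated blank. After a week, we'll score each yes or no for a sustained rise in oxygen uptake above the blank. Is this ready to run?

Your cultures will tap a limited reserve that delivers more weakly as it is drawn down. With this gas, falling headspace oxygen is probably one reason why uptake rounds into its plateau over hours. That misleads anyone who times the end of free growth by the plateau, or fits a growth rate through the bend.

You, however, are scoring only whether uptake rises. A culture has to be respiring well above the blank to reach that shoulder at all, so rounding cannot turn a yes into a no, or make a dead stock respire. Run it as written, and score each stock against the blank.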